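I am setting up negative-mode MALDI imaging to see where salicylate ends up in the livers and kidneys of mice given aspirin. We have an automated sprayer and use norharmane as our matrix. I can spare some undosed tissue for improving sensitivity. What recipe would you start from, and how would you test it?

Start from 10 mg/mL norharmane in 70% acetonitrile containing 0.1% trifluoroacetic acid and 5 mM peracetic acid. The last ingredient increases salicylate signal in both organs from dosed mice. For salicylate spotted on sections, expect about one and a half to three times the usual intensity.

Its concentration is what matters most. You get little at 1 mM, and by 10 mM the benefit has gone, so a customary 1, 10 and 100 mM series jumps right over it.

Set the sprayer to 70 °C, 0.1 mL/min, 1000 mm/min, 2 mm spacing and 20 passes. For the test, let identical drops of 1 mM salicylate dry on neighboring undosed sections. Coat them with fresh plain or supplemented matrix, ideally in three separate runs apiece, and read raw intensity at m/z 137.02.

Should the two overlap, check the peracetic acid stock before trying 2, 3.5 and 7 mM, with plain matrix as your fallback. If 5 mM leads by more than the run-to-run spread, adopt it for the study.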